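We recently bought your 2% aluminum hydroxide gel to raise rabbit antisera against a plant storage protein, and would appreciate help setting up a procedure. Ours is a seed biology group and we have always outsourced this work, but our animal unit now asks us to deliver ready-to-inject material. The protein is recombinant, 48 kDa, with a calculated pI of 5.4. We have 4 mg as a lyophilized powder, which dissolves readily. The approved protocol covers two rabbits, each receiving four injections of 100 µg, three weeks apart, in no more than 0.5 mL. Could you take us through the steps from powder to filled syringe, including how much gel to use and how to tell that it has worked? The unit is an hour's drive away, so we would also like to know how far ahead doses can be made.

Use 50 µL of gel per 100 µg dose, made up to 0.5 mL. The 2% gel contains about 10 mg aluminum per mL, so this gives 0.5 mg per injection. Your protein should bind well, since it is negatively charged near neutral pH and the gel is positive.

Working aseptically, dissolve the powder at about 1 mg/mL in 0.9% saline with 10 mM Tris, pH 7.4. Avoid PBS, because phosphate competes for the gel, and desalt the protein if it was dried from phosphate or citrate. Pass it through a low-binding 0.22 µm filter, check the concentration and freeze 300 µg aliquots at −80°C.

For each visit, make three doses to cover two rabbits plus losses. Shake the gel well, mix 150 µL with 1.05 mL of the same sterile buffer, then add 300 µL of protein dropwise while swirling. Rotate gently for 30 to 60 minutes at room temperature. All four visits use only 1.2 mg, leaving plenty for a practice batch and assays.

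To check binding, spin 100 µL at 10,000 × g for five minutes. Compare the supernatant by micro-Bradford with protein diluted identically without gel, aiming for less than 10 to 20% remaining. If more remains, double the gel and reduce the buffer to match.

Make each batch the day before or that morning, and transport it at 2 to 8°C. Never freeze the gel or doses, and keep them from touching ice packs, as freezing causes irreversible clumping. Settling is normal. Ideally, take a sterile vial, invert it ten times and draw 0.5 mL at the unit with a 23 to 25 gauge needle. If filled syringes are required, fill and cap them that morning and have staff roll them to resuspend just before injection.

Ask for pre-immune serum and a test bleed 10 to 14 days after the second injection. An ELISA titer above roughly 1:10,000 is good progress, and a Western blot of seed extract will confirm recognition of the plant protein. Collect the final serum 10 to 14 days after the fourth dose.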